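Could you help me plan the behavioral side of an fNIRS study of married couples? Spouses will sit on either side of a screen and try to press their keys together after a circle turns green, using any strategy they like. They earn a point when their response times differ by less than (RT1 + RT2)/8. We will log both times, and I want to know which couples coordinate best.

Points alone won't tell you. Simply racing often wins, and delaying widens the margin. Results differ between labs, so pilot the game and inspect response times and raw gaps.

If racing is common and often wins, try narrowing fast margins. For RTs below 1.6 s, set A = (exp(RT) − 1)/2.5, using seconds; otherwise A = RT. Award a point when |RT1 − RT2| < (A1 + A2)/8. Warn couples that speed makes the task harder, but withhold the formula. The benefit is unproven, so pilot again. If racing is rare or seldom wins, keep your rule.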